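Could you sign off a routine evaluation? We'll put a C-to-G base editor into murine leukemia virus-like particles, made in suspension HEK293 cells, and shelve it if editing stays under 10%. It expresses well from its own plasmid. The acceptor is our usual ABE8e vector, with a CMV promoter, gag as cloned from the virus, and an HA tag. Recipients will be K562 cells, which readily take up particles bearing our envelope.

Entry into the recipients would be most people's first question, but you already know that this envelope suits them. I'm more concerned that the expression check applies to a different molecule from the one you will package. Once two genes are fused, the product's yield depends on both, and a shortfall that one enzyme shrugs off can cripple its replacement.

Your editor will be made only as often as the cells get through Gag. ABE8e probably needs little loading, so its success is thin reassurance. You could miss 10% through undersupply, blame DNA repair, and shelve a useful tool.

With AncBE4max, the native Gag coding sequence is such a constraint, and converting it to human codons yields about double the packaged editor. Your cargo and suspension culture lie outside that evidence, so add one comparison before running.

Order a synonymous, human-optimized Gag for the fusion alone, retaining all signals and the cleavage site. Prepare it alongside the original, starting at one part fusion to three parts helper by mass. Measure Cas9 and p30 capsid by ELISA. If their ratio doesn't improve, check fusion expression and titrate fusion against helper. Then run dose curves at several sites, and apply your 10% rule to the better formulation.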